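## Glycine at 3.56 ppm in mouse lumbar cord

In short-echo MR spectroscopy, the 3.56 ppm signal is usually assigned to myo-inositol, and a rise in experimental autoimmune encephalomyelitis (EAE) is read as gliosis. In healthy mouse lumbar cord, however, fitted glycine relative to creatine is about four times its brain level. At peak EAE, it rises by about 30% over untreated mice. Myo-inositol fits reliably in healthy cord but fails in most EAE animals, leaving no detectable change and too few estimates to call it stable.

The glycine singlet overlaps the myo-inositol multiplet. The likely reason for the EAE increase is that abundant glycine dominates this peak and rises further, as it does in tissue assays, although myo-inositol could also rise and be partly counted as glycine. Gliosis does occur in EAE cord, but this peak alone does not demonstrate it.

This pattern holds in mainly grey matter lumbar voxels of female C57BL/6J mice at 9.4 T, healthy or with MOG35–55 EAE. It isn't established for white matter, other cord levels, males, other disease stages or models, other field strengths or humans. In healthy hippocampus, the usual approach is still right: myo-inositol exceeds glycine, and adding glycine does not improve the fit.

## Acquiring and fitting cord spectra

Include glycine alongside myo-inositol in the basis set from the start. This improves the cord fit.

Quantify at an echo time of 14 ms, where both metabolites can be fitted in healthy cord. At 30 ms, glycine is weaker but detectable, and myo-inositol cannot be fitted reliably. That scan can therefore support the glycine assignment but cannot exclude a myo-inositol rise.

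As a starting point, fit from 0.2 to 4.2 ppm to include the myo-inositol resonance at 4.06 ppm, and reject estimates with a fit standard deviation above 15%. These settings are workable, but an advantage over alternatives isn't established. Count the rejected estimates in each group.

## Reporting glycine or the sum

Fit healthy and EAE spectra with and without glycine. Compare the residuals and check the correlation between the glycine and myo-inositol estimates, because flat residuals alone do not show that the two are separated. Do not use the 4.06 ppm signal to declare myo-inositol stable, since it is weak and lies beside lactate, which appears to rise in EAE.

If adding glycine improves the fit and its estimates are reliable and separable in both groups, report the increase as probably glycine. Otherwise, or if you have only a peak area, report glycine plus myo-inositol. If your conclusion depends on how much each one changes, run a tissue assay.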